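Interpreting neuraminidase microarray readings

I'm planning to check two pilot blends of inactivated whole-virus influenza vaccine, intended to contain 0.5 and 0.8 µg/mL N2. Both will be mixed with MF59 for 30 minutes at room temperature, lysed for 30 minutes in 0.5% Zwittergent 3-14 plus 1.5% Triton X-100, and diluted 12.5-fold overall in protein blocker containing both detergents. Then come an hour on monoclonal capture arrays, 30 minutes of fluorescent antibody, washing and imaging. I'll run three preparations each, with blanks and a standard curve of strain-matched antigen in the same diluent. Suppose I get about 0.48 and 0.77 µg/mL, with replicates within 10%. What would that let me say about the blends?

Let's follow one N2 tetramer. It starts in a viral envelope, spends half an hour beside MF59 droplets, and is then released by detergent. Could it stay trapped with the oil or lose its epitopes? MF59 does not work by adsorbing antigen, and these mild detergents generally free membrane proteins while leaving their heads folded. Our standard also sits in the same detergents through capture, so any modest effect on binding is largely shared.

Next, our molecule reaches the array at a nominal 40 or 64 ng/mL, accompanied by diluted adjuvant that the standard lacks. Could that distort the signal? By now the oil is dilute and detergent is plentiful, and washing precedes imaging. For a seriously wrong blend to read on target, interference would have to offset the formulation error almost exactly in both blends. With recoveries of about 96% at both levels, that is unlikely.

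So, with readings inside the standard curve and corrected for dilution, we can say that both blends contain their intended amounts of antibody-recognised N2, within assay precision. The 4% shortfall is not meaningful, and the measured ratio of 1.6 matches the intended one. This supports correct blending and no appreciable MF59 interference after 30 minutes, while enzyme activity and long-term stability remain separate measurements.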